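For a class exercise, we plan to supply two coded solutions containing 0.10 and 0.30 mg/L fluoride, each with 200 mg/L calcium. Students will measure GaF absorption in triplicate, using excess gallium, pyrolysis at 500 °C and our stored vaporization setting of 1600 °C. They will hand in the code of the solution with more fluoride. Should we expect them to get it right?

Best answer: The usual concern would be running off the linear range, but that extends to roughly 0.4 mg/L, above both solutions.

What catches my eye is a formation step driven beyond its optimum, where competing processes can eat into the product. In subtractive DNA hybridization, for instance, overextending the first pairing step uses up strands needed for the second. Your equivalent is heat: calcium that is harmless near 1300 °C cuts GaF recovery by about a fifth at 1600 °C, probably through CaF formation.

That will very likely happen here. To spoil a ranking, though, it would have to close the gap between the samples. Yours have identical calcium and a threefold difference in fluoride, and nobody is reporting a concentration. Expect something like 0.08 and 0.24 mg/L, separated by far more than the usual 10% scatter.

So yes, they should pick the right code. Run the stored programme as planned.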